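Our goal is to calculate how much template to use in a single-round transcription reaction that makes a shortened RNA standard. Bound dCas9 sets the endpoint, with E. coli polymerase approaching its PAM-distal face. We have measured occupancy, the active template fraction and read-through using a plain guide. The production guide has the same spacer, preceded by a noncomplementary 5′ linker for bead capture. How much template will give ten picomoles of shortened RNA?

Shortened RNA requires an active template, bound dCas9 and failure to pass. With active fraction a, occupancy θ and read-through p, template T yields Taθ(1 − p). Before recovery losses, you therefore need T = 10/[aθ(1 − p)] picomoles.

Borrowing the plain guide's p will probably underestimate T. An unpaired 5′ linker weakens this block, probably by helping polymerase start peeling RNA from DNA. Evidence is limited, so measure p with the production guide, or drop the linker. To lower p, test a short extension that pairs with the displaced DNA strand, bridging the bubble.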